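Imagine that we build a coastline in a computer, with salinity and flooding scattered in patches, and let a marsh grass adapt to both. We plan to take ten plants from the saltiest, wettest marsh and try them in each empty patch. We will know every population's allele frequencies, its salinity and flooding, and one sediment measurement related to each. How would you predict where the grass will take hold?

You would probably put all four variables into one model. In patchy simulations, though, fitting the real drivers alongside correlated stand-ins can cost you about a third of the variation you could have explained. You may do worse than someone who ignores genetics and measures environmental distance.

So give each variable its own latent factor mixed model. That is the step to remember. Use all SNPs above 1% minor allele frequency, and let a genetic principal component analysis guide the number of factors. Now make a matrix B from the four columns of coefficients, with L rows for your SNPs. Multiply it by d, the environmental differences between home and destination, scaled as before. Square the entries and average them. You have dᵀBᵀBd/L, the geometric genomic offset.

This improves prediction for small founding groups with evenly allotted proxies correlated at up to about 0.8. Whether it helps in a real marsh, or with the drivers unmeasured, is unsettled. On our coastline, fit separately and plant where the offset is smallest.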